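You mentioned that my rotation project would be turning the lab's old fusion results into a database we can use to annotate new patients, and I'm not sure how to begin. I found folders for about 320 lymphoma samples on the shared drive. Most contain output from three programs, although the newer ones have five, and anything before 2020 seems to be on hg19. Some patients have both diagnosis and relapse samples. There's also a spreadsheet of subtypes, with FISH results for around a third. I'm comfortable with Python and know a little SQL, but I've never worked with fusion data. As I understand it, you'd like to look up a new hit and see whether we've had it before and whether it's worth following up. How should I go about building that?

I'd use SQLite, loaded by Python, with tables for patients, samples, runs, calls and review verdicts. Start with a sample inventory recording patient, timepoint, subtype, genome build and programs run.

Pilot on 20 samples, including some with positive FISH. Write one parser per program, keeping caller, genes, breakpoints, strands, frame, read support and source file. Standardize gene names and lift hg19 to hg38, retaining the original coordinates.

Your lookup should match by gene pair, then breakpoint, returning subtypes, evidence and past verdicts. Count patients so relapses don't inflate recurrence, and report caller agreement out of those actually run. Show frequency per caller and for calls agreed within a sample, because pooling lets one noisy program make a real fusion look like a common artifact. Try two agreeing callers, checking that threshold against confirmed fusions.

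Hits concentrated in one subtype are promising, while weak hits across all subtypes suggest artifacts. If those come from one program, still follow up a new hit that others support. Expect some FISH positives to be missing, since IGH rearrangements often produce no fusion transcript. Let's review the pilot before you load everything.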